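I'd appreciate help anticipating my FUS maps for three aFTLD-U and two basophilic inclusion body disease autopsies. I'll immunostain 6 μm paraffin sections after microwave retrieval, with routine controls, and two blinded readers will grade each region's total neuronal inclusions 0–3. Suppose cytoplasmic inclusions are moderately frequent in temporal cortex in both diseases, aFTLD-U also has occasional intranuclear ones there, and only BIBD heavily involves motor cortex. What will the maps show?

Your score combines cytoplasmic and intranuclear inclusions, so it is worth asking whether the extra intranuclear ones in aFTLD-U could make its temporal cortex look more heavily affected. To do that consistently, they would have to push a moderate burden into the severe category. Occasional inclusions added to moderately frequent ones are unlikely to cross such a broad step, although they might tip a borderline case. They also belong in a measure of total inclusions, and they could not produce a motor cortex excess in BIBD.

Normal nuclear FUS staining could obscure some intranuclear inclusions, and long fixation can weaken staining in autopsy tissue. However, compact cytoplasmic inclusions and the typically vermiform intranuclear ones generally stand out after microwave retrieval, and basophilic inclusions label well for FUS. Staining would have to fail substantially to erase or invent a heavy motor cortex burden, which your controls and the temporal staining in the same cases should help reveal.

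You should see similar, moderate temporal cortex scores, around grade 2, in all five cases. Motor cortex should separate the groups, with both BIBD cases around grade 3 and the three aFTLD-U cases lower, probably 0–1. The occasional intranuclear inclusions will be visible on the aFTLD-U slides but will not appear as a distinct feature on the maps, so note them separately if you want to describe that difference too.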